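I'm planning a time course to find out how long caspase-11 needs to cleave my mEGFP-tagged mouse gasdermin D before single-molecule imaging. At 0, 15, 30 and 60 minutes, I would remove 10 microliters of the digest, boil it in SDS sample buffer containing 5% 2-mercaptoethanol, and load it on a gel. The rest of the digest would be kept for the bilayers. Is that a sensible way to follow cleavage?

Yes, it is. Reductants matter when the cleaved protein still has to bind a membrane: at 1 mM, they lower the spot density of 2 nM mouse gasdermin D on washed PI(4,5)P2 bilayers. Not every lab finds the same, so dilute your imaging portion without them and test its sensitivity separately. Your 2-mercaptoethanol, however, touches only boiled aliquots that will never meet a bilayer. There it removes disulfide-linked species that could confuse the band pattern. Use your normal sample buffer, and choose the earliest time at which cleavage is essentially complete.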